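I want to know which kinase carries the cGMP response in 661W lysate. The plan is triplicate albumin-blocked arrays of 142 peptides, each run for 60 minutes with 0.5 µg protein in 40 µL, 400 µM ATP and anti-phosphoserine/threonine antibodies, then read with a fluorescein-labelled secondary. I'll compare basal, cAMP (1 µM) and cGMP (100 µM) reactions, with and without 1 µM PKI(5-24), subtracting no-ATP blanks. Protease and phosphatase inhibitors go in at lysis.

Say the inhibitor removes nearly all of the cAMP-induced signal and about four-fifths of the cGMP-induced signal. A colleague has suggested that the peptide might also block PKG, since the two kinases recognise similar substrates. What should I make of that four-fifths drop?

If the four-fifths drop were wrongly assigned to PKA with every control looking sound, the unseen step would be inhibitor selectivity. The cAMP arm shows that PKI blocks PKA, but cannot show that it spares PKG. However, PKI binding depends on contacts beyond the shared basic substrate motif, which PKG largely lacks. It inhibits PKA at low nanomolar concentrations, whereas inhibiting PKG takes roughly tens of micromolar or more. Removing 80% of PKG activity with 1 µM would require an inhibition constant of about 0.25 µM or less, around a hundred times tighter than is plausible. PKG should lose a few percent at most.

The other possible error is assuming that a response to cGMP must belong to PKG. Cyclic nucleotide selectivity is only relative, and 100 µM cGMP is enough to activate PKA substantially, while being far above what PKG needs. This readily explains a PKI-sensitive cGMP response, although it limits extrapolation to cells with much lower cGMP.

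The drop therefore means that PKA carries most of the cGMP-induced signal in this lysate, roughly four-fifths as measured on these peptides, most likely through direct cross-activation. The remaining fifth is compatible with PKG, though not proof of it. A cGMP titration from about 0.1 to 100 µM, with and without PKI, should show the resistant component appearing at lower concentrations if it is PKG.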